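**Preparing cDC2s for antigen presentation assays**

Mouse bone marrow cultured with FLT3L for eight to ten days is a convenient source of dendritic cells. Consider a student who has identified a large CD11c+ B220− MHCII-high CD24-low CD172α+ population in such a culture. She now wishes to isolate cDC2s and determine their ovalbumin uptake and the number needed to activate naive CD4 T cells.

Two further markers are essential. Functional cDC2s lack CD115 and CX3CR1, whereas DC-lineage precursors in the same gate carry both. Precursors capture antigen efficiently but prime poorly, and may constitute about half the population. Including them inflates uptake and makes cDC2s appear less potent per cell.

Cells are stained cold to retain CD115. Live singlets within the conventional gate are sorted into double-negative and double-positive fractions, guided by fluorescence-minus-one controls. CD83 then distinguishes mature cDC2s, which express it, from immature ones. It cannot serve alone, because precursors are also CD83−.

Uptake is measured per subset after one hour with fluorescent ovalbumin at 37°C, alongside a 4°C control. To assess priming, cultures receive 100 µg/mL ovalbumin for 30 minutes before washing and sorting. Graded cell numbers are incubated with 25,000 naive OT-II cells for three to five days, with survival monitored.

Evidence on precursor frequency is limited, so each laboratory should measure it. The exclusion is not validated for tissues or human cells.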